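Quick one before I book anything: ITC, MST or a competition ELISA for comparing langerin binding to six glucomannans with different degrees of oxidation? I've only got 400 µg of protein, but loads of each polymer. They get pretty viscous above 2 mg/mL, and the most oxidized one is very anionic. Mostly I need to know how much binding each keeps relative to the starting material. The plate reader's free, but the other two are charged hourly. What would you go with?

Go with the competition ELISA. It gives you relative binding directly, uses little protein and works below the viscous range. ITC could consume your whole stock in a few runs, while MST is sensitive to viscosity and usually needs labeling.

1. Coat high-binding plates overnight with yeast mannan at 10 µg/mL and block with BSA. Use Tris-buffered saline with 5 mM calcium chloride and 0.05% Tween 20 for binding and washes.
2. Titrate langerin from about 10 µg/mL, detecting through its tag or a nonblocking antibody, and pick a concentration giving roughly half-maximal signal.
3. Preincubate it for 30 minutes with threefold polymer dilutions from 1 mg/mL, then transfer to the plate in duplicate for one to two hours.
4. Include the starting material on every plate, plus no-competitor and EDTA controls. Report its IC50 divided by each sample's, averaged over three runs.

Langerin also binds some polyanions independently of calcium, so your most oxidized sample could inhibit through charge alone. Run alginate or polyacrylate alongside it, and repeat at 300 mM NaCl. Check that doubling the calcium doesn't relieve inhibition, since concentrated carboxylates can sequester it. If the oxidized samples instead look weak, rerun one beside the starting material at 30 mM calcium, watching for precipitation. Extra calcium can partly restore oxidized mannan's binding to mannan-binding lectin, though langerin may differ.

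Make sure your langerin is the trimeric extracellular domain, as the isolated recognition domain may bind too weakly to survive washing. If that's all you have, cluster it through its tag or fall back on MST.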